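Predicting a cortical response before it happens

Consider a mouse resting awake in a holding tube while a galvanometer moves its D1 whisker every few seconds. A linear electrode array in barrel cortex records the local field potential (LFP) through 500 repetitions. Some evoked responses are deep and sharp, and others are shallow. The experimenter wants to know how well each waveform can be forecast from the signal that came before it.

Such data arise because each sensory volley reaches a cortex whose state keeps changing. Two features summarize that state: the momentary LFP level, and synchronization, the share of power at lower frequencies. Work under anesthesia established 1–5 Hz as the band for measuring synchronization. Quiet and active waking, however, differ up to about 20 Hz, which is probably why that band can forfeit about a third of the variance these features could explain. The band should therefore be fitted to each recording.

Begin by withholding 30% of trials. On one channel near layer 4, take the first 25 ms of every response, subtract its onset voltage, and project it onto two principal components derived from the training trials.

Define level as the mean voltage from −10 to 0 ms minus that from −1000 to −200 ms. Avoid zero-phase filters, which spread the response backward. From the two seconds before onset, calculate

R(a,b) = power(a–b Hz) / power(1–50 Hz).

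Let a take several values starting at 1 Hz, and let b run from 5 to at least 40 Hz. The best upper limit often exceeds 20 Hz, so a search ending near 10 Hz usually misses it.

For each band, train a support vector machine to classify each component weight's quintile from level and R, and predict that quintile's mean. Select the band by five-fold cross-validation within the training set. Where tuning is impossible, begin with roughly 1–27 Hz.

Score the selected and conventional bands on withheld trials as 1 − (summed squared prediction error / summed squared deviation from the mean response). Confirm that the gain exceeds two resampling standard errors and that shuffling trials abolishes prediction. Quote each score with its band.

Expect little from additional channels, and somewhat worse performance from current source density. This guidance rests on limited evidence from passive stimulation. Retune for tasks, spikes, other areas or shorter windows, and assume no benefit under anesthesia.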